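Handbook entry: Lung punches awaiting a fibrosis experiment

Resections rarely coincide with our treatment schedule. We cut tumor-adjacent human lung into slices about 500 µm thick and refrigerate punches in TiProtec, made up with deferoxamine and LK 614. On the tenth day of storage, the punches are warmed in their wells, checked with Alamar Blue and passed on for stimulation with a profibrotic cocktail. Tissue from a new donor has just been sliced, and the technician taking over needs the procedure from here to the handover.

Keep the usual recipe. Its two iron chelators can depress metabolic recovery when lung slices are stored for three to four weeks and then rewarmed in the storage solution. These punches come out on day ten. Through day 14, metabolism and fibrotic responsiveness are preserved about equally with or without chelators, so there is no reason to remove them.

1. Rest the slices overnight in culture medium. This lets them settle after cutting before any reference reading is taken.
2. Cut 4 mm punches and randomize those from each slice across the planned groups, because airway and vessel content varies through the tissue.
3. Measure this donor's baseline on triplicate punches, using Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12. Include wells without tissue to provide a blank.
4. Freshly add 100 µM deferoxamine and 20 µM LK 614 to the TiProtec. Over short storage they may keep gene expression closer to that of fresh tissue, although the evidence is limited and applies before rewarming.
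5. Add 1% penicillin/streptomycin to limit bacterial contamination. Store the punches in 500 µL at 4 °C for the ten days, without changing the solution.
6. Rewarm them for three hours at 37 °C in that same solution, so that the assay reflects tissue that has returned to working temperature.
7. Assay triplicate punches exactly as at baseline. Matching the incubation and reader settings makes the signals comparable.
8. Calculate percent retained activity as 100 × (stored signal − blank) / (baseline signal − blank). Use this donor's own baseline, since donors differ. Some decline is normal, and a loss of roughly a third or a little more by two weeks is unsurprising.
9. Hand over the remaining punches with that value recorded. Include unstimulated punches stored for the same period, so that storage effects are not mistaken for a response to the cocktail.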